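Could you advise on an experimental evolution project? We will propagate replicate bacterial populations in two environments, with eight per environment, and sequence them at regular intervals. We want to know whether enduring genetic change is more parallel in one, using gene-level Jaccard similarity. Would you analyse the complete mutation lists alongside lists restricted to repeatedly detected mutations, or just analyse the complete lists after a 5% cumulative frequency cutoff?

Analyse them side by side. A mutation can clear your cutoff in one sample and never be seen again. If its gene is unshared, it lowers J, the intersection divided by the union. In Bacillus velezensis pellicles, even after that cutoff, excluding these mutations lifts J in both monoculture and coculture and leaves no significant difference. Check whether your system is similarly sensitive.

1. Apply the cutoff and drop ancestral and synonymous variants.
2. Derive gene sets from all surviving mutations, and again from those found in two or more samples, fixed or not.
3. Compute the difference in mean J each time, and test it by permuting whole populations between environments.
4. See whether transient-only genes recur across replicates or track environment, depth or batch. Also try adding back abundant mutations new to the final sample.

Present both differences and judge their size. One that fades towards zero relied on transients, one that holds has some other contribution, and one that merely loses significance suggests reduced precision. Base any claim about enduring parallelism on the repeatedly detected mutations.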